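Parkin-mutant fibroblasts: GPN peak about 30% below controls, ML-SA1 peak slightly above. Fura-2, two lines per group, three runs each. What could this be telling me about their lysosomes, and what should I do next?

My best bet is a modestly smaller lysosomal calcium store with preserved or increased TRPML1 activity. Parkin loss can raise mitochondrial oxidants, which make TRPML1 open more readily. The resulting leak could lower the GPN peak, while easier opening sustains or raises the ML-SA1 peak. That link needs testing in your cells. With two lines per group, a 30% difference could be donor variation, and I would treat the ML-SA1 response as unchanged for now.

GPN is also an imperfect measure of content. It depends on cathepsin C, raises cytosolic pH and can release ER calcium, so slower cleavage or a smaller ER store could give the same result. The ML-SA1 peak can include calcium influx.

I would work in this order:

1. Reanalyse your traces for baseline, area and time to peak, plotting each line separately. A slower GPN response with the same area suggests slower permeabilisation. Your n is two per group, so both mutants should fall below both controls.
2. Repeat 200 µM GPN and 20 µM ML-SA1 on separate coverslips, switching to calcium-free saline with 0.5 mM EGTA a minute beforehand. Include a lower ML-SA1 dose, since saturation can hide sensitisation. If the ML-SA1 advantage disappears, it probably came from influx. Confirm specificity with 10 µM ML-SI3, or up to 50 µM for oxidant-activated channels.
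3. Give 1 µM thapsigargin in calcium-free saline, then GPN once the signal settles. A smaller thapsigargin peak points towards the ER, while a persisting GPN deficit supports a lysosomal difference.
4. Time LysoTracker loss after GPN, stain for LAMP1 and measure pH with a ratiometric dextran. These test for slower lysis, fewer lysosomes and poorer acidification, respectively.
5. If the deficit holds, add a third or fourth line per group or, better, restore wild-type Parkin. Pretreat both groups with 5 mM N-acetylcysteine, since GPN recovery in the mutants would support an oxidant-driven leak. Then measure luminal calcium with Oregon Green BAPTA-1 dextran and a reference dextran, correcting for pH. Endolysosomal patch clamp can test channel activity independently of content.

Match passage number, confluence and time since feeding throughout, because senescence and starvation both remodel fibroblast lysosomes. If you only have one imaging day, do the thapsigargin experiment.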